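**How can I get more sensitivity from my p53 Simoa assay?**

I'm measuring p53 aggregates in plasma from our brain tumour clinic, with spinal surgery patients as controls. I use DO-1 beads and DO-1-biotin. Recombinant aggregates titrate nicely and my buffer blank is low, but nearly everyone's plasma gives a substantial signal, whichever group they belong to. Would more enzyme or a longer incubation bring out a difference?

**Best answer:** More amplification would raise both groups together. Your controls are probably showing you ordinary p53, which assembles into dimers and tetramers and can therefore bridge two DO-1 molecules without being aggregated at all.

Leave the beads alone and try PAb240-biotin, starting at 0.3 µg/mL for ten minutes. Wash, apply 150 pM streptavidin-β-galactosidase for another ten minutes, and wash again. PAb240 cannot reach its target in properly folded p53, so native assemblies should largely drop out.

Don't judge the swap by your recombinant titration, where DO-1 may well look better. Split at least ten tumour plasmas and ten controls, matched for collection and processing, between the two detectors. You want the controls sitting close to the blank and the cases standing above them. Even patient signals may fall severalfold, which is acceptable if the groups move apart.

Follow up any huge reading for human anti-mouse antibodies. Also bear in mind that PAb240 can see unfolded single molecules, and that any threshold you pick needs testing in an independent cohort.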